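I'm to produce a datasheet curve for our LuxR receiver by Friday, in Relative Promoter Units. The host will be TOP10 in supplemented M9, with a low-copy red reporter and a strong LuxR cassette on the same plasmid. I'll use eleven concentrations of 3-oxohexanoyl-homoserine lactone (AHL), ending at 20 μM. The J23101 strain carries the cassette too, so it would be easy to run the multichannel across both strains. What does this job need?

Above all, I must keep AHL out of the J23101 wells. They get the same volume of solvent and nothing more. Dosing both strains feels like good control, but LuxR plus AHL represses J23101 under exactly these conditions. I'd be left with about a quarter of my denominator at 20 μM, making the receiver look four or five times stronger than it is. The loss is smaller from 10 nM to 1 μM, so the curve's shape would be wrong too. There's no need to spend a day confirming this.

I'll check the maps for identical backbone, reporter, ribosome binding site and promoter-reporter junction. I'll also include uninduced wells of both constructs with and without the cassette, though I expect little difference at low copy.

For the analysis, I'll subtract backgrounds, compute S = (dF/dt)/OD from fluorescence and optical density, and average over exponential growth. All eleven receiver values get divided by the same solvent-only S. The datasheet will say that the reference contained LuxR and received no AHL.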